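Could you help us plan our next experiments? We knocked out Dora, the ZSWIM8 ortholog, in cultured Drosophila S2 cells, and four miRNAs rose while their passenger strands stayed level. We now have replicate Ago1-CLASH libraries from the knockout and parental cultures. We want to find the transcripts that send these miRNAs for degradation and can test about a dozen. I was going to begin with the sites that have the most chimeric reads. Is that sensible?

Yes, start with the most abundant chimeras for each miRNA. Counts are a poor guide in mammalian material, where triggers can lie far below ordinary targets. There you would filter on pairing and conservation, then rank by the binding energy of the miRNA's 3′ region. Your libraries come from cultured fly cells, where triggers are often among the most frequent partners. Fly triggers can also sometimes work with little 3′ pairing, so strict mammalian filters could discard a real one.

I would proceed in this order.

1. Collapse PCR duplicates and group each miRNA's chimeras into sites. Pay particular attention to the knockout, where trigger-bound complexes escape destruction.
2. Keep seed-matched sites that recur across replicates, and sort them by count within each miRNA.
3. Take about three per miRNA and confirm that the transcripts are expressed in your parental cells. Look at the predicted duplexes, but keep abundant sites even if their 3′ pairing is modest.
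4. Knock down each transcript with two independent reagents and verify depletion. Both should raise the mature miRNA while leaving the passenger unchanged, since a rise in both strands suggests increased production.
5. Disrupt the endogenous site for each hit. Losing a whole transcript can have indirect effects, so this is the decisive experiment.
6. Compare each site mutant with and without Dora. If removing Dora adds nothing, the site accounts for the degradation you can detect. If the miRNA climbs further, look for a second trigger and combine the mutations.

Experience with ranking differs between labs, so check that established fly triggers expressed in your cells appear high in your own counts. Should a miRNA yield no hit, consider incomplete knockdown and redundant triggers before moving further down its list.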